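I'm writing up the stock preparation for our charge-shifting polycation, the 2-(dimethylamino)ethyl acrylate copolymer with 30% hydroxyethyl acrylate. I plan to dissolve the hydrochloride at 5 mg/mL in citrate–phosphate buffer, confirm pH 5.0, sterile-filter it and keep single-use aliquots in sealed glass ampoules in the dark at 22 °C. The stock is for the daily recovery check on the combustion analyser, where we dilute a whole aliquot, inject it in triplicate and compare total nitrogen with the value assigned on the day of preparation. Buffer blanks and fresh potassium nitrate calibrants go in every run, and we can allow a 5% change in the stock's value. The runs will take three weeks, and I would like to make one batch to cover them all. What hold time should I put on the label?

The dimethylaminoethyl ester in this copolymer hydrolyses in water, leaving acrylic acid units on the backbone and releasing dimethylaminoethanol. It does so much more slowly at pH 5 than at neutral pH, but I wouldn't assume the polymer stays unchanged for three weeks at 22 °C. If you were using it for its charge, that would set the hold time.

Your analyser, though, measures total nitrogen, and hydrolysis only moves nitrogen from the side chain into the surrounding solution. Whether a tenth of the esters have cleaved or all of them, the ampoule holds the same amount. Extra days therefore change the composition without using up your 5% allowance, unless the nitrogen can escape or become harder to measure.

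Escape is very unlikely. Dimethylaminoethanol has a pKa of about 9, so at pH 5 it is almost entirely protonated and effectively involatile. Hydrolysis won't push the buffer alkaline, and the ampoule is sealed anyway. I also expect the free and bound amine to give essentially the same response, since both are tertiary amines that should oxidise readily in the furnace.

Loss to a surface or a precipitate is the other possibility. A polycation can stick to glass, but at 5 mg/mL a coating on the wall is a negligible share of the material. Partly hydrolysed chains carry both charges and can associate, but the hydroxyethyl acrylate favours solubility, and you dilute the whole aliquot, which leaves little room for uneven sampling. Any loss on the filter happens before you assign the value to the finished stock. Sterile filtration and single use deal with microbial growth, while your blanks and fresh nitrate calibrants cover background nitrogen and changes in instrument response.

I am confident that the nitrogen value will stay well within 5%, so go ahead with one batch, stored as you describe. Label it "Use within 21 days of preparation, for total nitrogen recovery checks only."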